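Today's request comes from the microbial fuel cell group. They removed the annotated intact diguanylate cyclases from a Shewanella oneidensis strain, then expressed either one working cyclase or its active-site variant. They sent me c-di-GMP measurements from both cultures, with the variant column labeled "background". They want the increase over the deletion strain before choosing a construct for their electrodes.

I cannot call that column background yet. Deletion strains can keep making c-di-GMP, sometimes from pseudogenes whose catalytic domain survives past a premature stop, and a dead cyclase can push that pool below detection. Subtracting the variant would then exaggerate the increase. The evidence is thin and inconsistent across labs, so I need to test this host. I will request an empty-vector deletion strain grown alongside both constructs with matching inducer, antibiotics and growth phase, then calculate working enzyme minus empty vector. Meanwhile, I will mark the baseline as undetermined.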